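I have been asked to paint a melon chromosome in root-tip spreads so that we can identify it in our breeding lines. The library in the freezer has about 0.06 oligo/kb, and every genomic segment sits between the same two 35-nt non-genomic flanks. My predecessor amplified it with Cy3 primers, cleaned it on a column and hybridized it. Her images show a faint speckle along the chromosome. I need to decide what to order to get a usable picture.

At this density, one dye per strand is too little, so I want labelled secondary oligos on the flanks. My instinct is to buy two. But this is PCR product: both strands bind the chromosome, and their flanks are reverse complements. That makes four sites, half of which would stay empty. Filling them all raises the ceiling from three dyes per strand to five.

I will therefore order four secondaries: each flank minus the 2 nt nearest the genomic segment, plus both reverse complements, all with Cy3 at both ends. Won't they pair with each other? They can, but that should not cancel the gain. Nor do I need an exonuclease step, which is unlikely to add brightness.

I will premix them at 10 µM and use about 1 µL each of premix and probe in 18–20 µL of hybridization mix. Everything gets denatured together and goes on the denatured slide overnight at 37°C.

The evidence is narrow, so I will check melon with zero, two and four secondaries at one exposure.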